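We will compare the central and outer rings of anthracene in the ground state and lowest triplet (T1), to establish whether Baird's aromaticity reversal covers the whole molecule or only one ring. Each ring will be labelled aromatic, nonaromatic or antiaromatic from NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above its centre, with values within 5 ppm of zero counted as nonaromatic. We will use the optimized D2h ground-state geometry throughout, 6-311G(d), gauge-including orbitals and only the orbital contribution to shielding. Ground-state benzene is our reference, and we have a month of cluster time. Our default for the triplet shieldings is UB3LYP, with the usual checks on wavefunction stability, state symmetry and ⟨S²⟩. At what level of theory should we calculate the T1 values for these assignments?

The fixed geometry means you're describing the vertical triplet, which is a consistent question, and D2h symmetry leaves only two distinct rings. The basis is reasonable for NICS, and gauge-including orbitals deal with origin dependence. T1 is mainly a HOMO-to-LUMO excitation, so I'd expect UB3LYP to find the right state with little spin contamination.

But does passing those checks make the shieldings reliable? They test the unperturbed state, whereas NICS measures its response to a field. The paratropic part comes from magnetically allowed transitions, weighted roughly by the inverse of their energies. In the triplet, transitions into and out of the singly occupied orbitals open up, and their contribution depends on the functional's gaps and on configuration mixing that one determinant treats only indirectly. A stable solution with ⟨S²⟩ near 2 can still misjudge that response. Ground-state benzene won't expose this, because it has no comparable paratropic current.

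How much error could you tolerate? Benzene's NICS(1)zz is about −30 ppm, and the opposing contributions in a triplet can each be tens of ppm. A 20 to 30% error in one could shift a ring by 5 to 10 ppm, and your whole nonaromatic window is 10 ppm wide. A strongly antiaromatic ring would keep its label. However, the unpaired spin concentrates at the central 9 and 10 positions, leaving the outer rings partly benzenoid, so they could well lie near a boundary. Their label is precisely what decides between whole-molecule and single-ring reversal. Trying another functional would show sensitivity without telling you which to believe.

Is something better affordable? The full π space is 14 electrons in 14 orbitals, about five million triplet configuration state functions before symmetry, with roughly 280 basis functions. CASSCF shieldings at that size are demanding, but should fit within a month for one geometry, and Dalton supports them with gauge-including orbitals. CASSCF omits most dynamic correlation, so it isn't exact, but it gives a pure spin state and treats the π mixing explicitly.

I'd make the T1 assignments with CASSCF(14,14)-GIAO/6-311G(d), using the same level for the ground state and CASSCF(6,6) for benzene. Keep UB3LYP as a cheap comparison, and report any ring whose label differs between the two as method-dependent.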